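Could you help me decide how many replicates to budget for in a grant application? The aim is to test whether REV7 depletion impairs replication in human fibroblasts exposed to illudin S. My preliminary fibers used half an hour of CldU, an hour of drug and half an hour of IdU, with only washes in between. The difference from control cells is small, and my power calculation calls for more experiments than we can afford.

Redo the pilot before budgeting, because your timing probably understates the effect. Fork slowing from illudin S develops over several hours after exposure ends. Keep CldU first, but insert about three hours without drug or label between washout and IdU. Accept the disconnected tracks, and summarize each culture as median IdU length divided by median CldU length.

Include matched vehicle cultures and a polymerase κ knockdown. Evidence for the exact interval is sparse, so check that control at zero, one and three hours. Then recalculate power from the new effect size and between-experiment variation.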